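Dear student,

A population geneticist would naturally assume that a result is safe once it holds in samples kept aside for testing. Yet genotyping arrays run on pooled DNA can exaggerate differences between populations, partly through noise and possibly by missing rare shared variants. The reserved pools carry the same bias. Typing individuals exposes it.

An eye specialist likewise trusts a gap seen in slice after slice of an optical scan. But conventional scanners detect only one polarization of light, and collagen alters polarization, so intact tissue can look detached in every view. In both cases, the confirmation inherits the original weakness. Now to your plan.

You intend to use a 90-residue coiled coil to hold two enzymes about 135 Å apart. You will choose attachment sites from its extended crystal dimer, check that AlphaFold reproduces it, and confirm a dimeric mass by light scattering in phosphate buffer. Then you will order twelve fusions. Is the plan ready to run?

Your checks could also all pass for a wrong answer. AlphaFold resembles the reserved pools: it can pick the same wrong packing as the crystal, probably because rival packings have similar energies. Mass is like another slice from that scanner, since it reads the same under either interpretation. Here the alternative is two hairpins forming a four-helix dimer, which would give your enzymes as little as half the intended spacer.

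Before ordering, collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where the dimer dominates. Take the length from the distance distribution, and fit the cross-sectional radius. About 135 Å and 8–9 Å support your design. If you get about half that length and 10–14 Å, build a hairpin model, fit it to the whole curve, and rethink the spacer.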